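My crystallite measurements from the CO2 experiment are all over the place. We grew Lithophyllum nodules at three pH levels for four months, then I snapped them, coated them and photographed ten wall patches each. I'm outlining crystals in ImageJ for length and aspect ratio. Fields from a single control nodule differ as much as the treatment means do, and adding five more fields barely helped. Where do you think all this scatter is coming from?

Most likely your patches are sampling different kinds of wall. Primary walls, secondary walls and the material between filaments carry different crystals, and these also change with depth and cell type. Those contrasts can easily exceed a pH effect, and extra fields just resample the mixture.

Three other sources are worth checking, in this order:

- Some fields may predate the experiment. Four months may add only a few hundred micrometres or less, so deeper tissue probably grew before treatment. Measure only outside your starting stain line, if you have one. Otherwise, stay just beneath the meristem at actively growing tips, and mark with alizarin or calcein next time.
- Fracture angle changes apparent shape. A rod tilted 60 degrees out of the image plane looks half as long, and end-on it looks like a grain. Snap along the filaments and measure only fully exposed crystals lying flat. Rod width is less sensitive to tilt than length or aspect ratio.
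- Outlining may be inconsistent where crystals overlap. Fix the magnification, coating and acceptance rules, and hide the treatment labels.

Before taking more images, sort the fields from that control nodule by wall layer, depth and orientation. If the scatter shrinks within groups, you have found the source. Then outline five fields again blind, which shows how much comes from the tracing.

For the rerun, choose one target, such as secondary crystals in lateral walls three to five cells below the meristem, provided that is new growth. Start with five fields per nodule and about 20 crystals per field, each with a locator image. If fractures remain too irregular, resin-embedded, polished and lightly etched sections give better control of orientation, though etching alters dimensions and must be identical throughout.

Analyse nodule means or use a nested model, with tank as the replicate if pH was set by tank. A small effect after all that may simply be the real result.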